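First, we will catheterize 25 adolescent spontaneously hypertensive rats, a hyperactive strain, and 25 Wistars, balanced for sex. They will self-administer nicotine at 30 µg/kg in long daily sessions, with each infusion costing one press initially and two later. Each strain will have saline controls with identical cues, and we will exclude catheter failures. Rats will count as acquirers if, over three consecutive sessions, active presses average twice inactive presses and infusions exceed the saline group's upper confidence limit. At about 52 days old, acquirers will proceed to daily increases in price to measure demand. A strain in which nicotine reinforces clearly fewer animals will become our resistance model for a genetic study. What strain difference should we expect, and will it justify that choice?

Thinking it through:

A two-to-one lever ratio identifies reinforcement well when inactive pressing is low and similar between groups. Spontaneously hypertensive rats are hyperactive, and nicotine can stimulate activity further, so they may press both levers more for reasons unrelated to reward. Suppose nicotine adds 30 active presses in each strain. A Wistar with a background of 10 per lever scores 40 to 10 and passes, whereas a hypertensive rat with a background of 40 scores 70 to 40 and fails. The same drug effect produces opposite classifications.

The saline comparison does not rescue that animal, because both conditions must be met. It does account for responding maintained by the cues, but at a price of one or two presses, incidental activity also earns infusions. A higher, more variable saline group would raise the second hurdle for the hyperactive strain as well.

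Demand testing could separate the explanations, since incidental pressing cannot sustain intake as the price climbs. However, admitting only acquirers removes exactly the animals whose status is doubtful, and compares differently selected subsets of the two strains.

Catheter loss and sex are smaller concerns. Failures are excluded and the sexes are balanced, so neither should create a systematic strain difference unless losses are very uneven. The group sizes can reveal a large gap in acquisition, though greater numbers would not remove a bias in its definition.

The forecast is that fewer hypertensive rats may qualify as acquirers even though nicotine reinforces them at least as well as Wistars. That direction seems more likely than not, with its size uncertain, and it would not justify choosing them as a resistance model, because the genetic study could end up mapping activity. Take every rat with a patent catheter, including saline controls, through the price increases, and compare strains on the excess of active over inactive presses relative to their own saline groups. Resistance becomes credible only if both measures show weaker reinforcement.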